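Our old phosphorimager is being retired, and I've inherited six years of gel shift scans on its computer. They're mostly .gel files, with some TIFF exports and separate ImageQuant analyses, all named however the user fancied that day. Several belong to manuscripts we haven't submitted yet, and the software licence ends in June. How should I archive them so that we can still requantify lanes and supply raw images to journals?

Copy everything untouched to backed-up institutional storage and a second location now, with checksums, and make it read-only. The .gel files are your raw data.

- Keep the original names and folders, and add a spreadsheet linking each scan to its date, owner, experiment and manuscript figure.
- Before June, export ImageQuant lane volumes to CSV, with background settings and screenshots of the boxes, starting with the unsubmitted manuscripts.
- Save uncropped, unadjusted 16-bit TIFFs for journals, as older exports may be rescaled or 8-bit.
- Requantify in Fiji, but beware that .gel pixels are usually square-root encoded. Use Bio-Formats or the Linearize GelData plugin, applying the correction only once.

While the licence still works, check that Fiji and ImageQuant give matching fractions bound on a few gels.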